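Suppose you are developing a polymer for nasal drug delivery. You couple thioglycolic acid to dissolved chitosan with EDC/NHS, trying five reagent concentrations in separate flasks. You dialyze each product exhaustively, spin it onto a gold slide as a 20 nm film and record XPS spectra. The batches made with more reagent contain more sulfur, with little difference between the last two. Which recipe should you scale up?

Thin chitosan on gold deserves caution when it is bathed in excess small thiol, which can apparently bind the metal and lift the film. Sulfur then rises as coating disappears. Here, however, the coupling happened in a flask, and dialysis removed the free reagent before the polymer ever touched gold. You can therefore read sulfur as loading in the usual way. Compare the batches by total sulfur multiplied by the thiol and disulfide fraction near 164 eV, and scale up the lowest concentration that reaches the plateau.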